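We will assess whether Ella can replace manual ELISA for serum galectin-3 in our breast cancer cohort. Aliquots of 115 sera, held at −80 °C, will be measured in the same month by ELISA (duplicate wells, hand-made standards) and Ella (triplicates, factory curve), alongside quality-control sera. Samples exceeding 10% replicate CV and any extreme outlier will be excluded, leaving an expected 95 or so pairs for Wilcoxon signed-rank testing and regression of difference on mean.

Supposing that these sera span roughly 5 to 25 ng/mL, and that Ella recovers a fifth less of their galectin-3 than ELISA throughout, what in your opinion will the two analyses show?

Both analyses should show clear disagreement. The Wilcoxon test will find Ella lower, with p well below 0.001, and the regression will show a gap that widens with concentration.

If Ella reads 0.8 times ELISA, the difference (Ella minus ELISA) is −0.2 times the ELISA value and the pair mean is 0.9 times it. The slope should therefore be about −0.22, with an intercept near zero. The shortfall will grow from roughly 1 ng/mL at the bottom of the range to 5 ng/mL at the top.

Could replicate scatter produce such a pattern? Even at the 10% CV limit, averaging duplicates and triplicates leaves roughly 9% random error on each paired difference, and only about 1% on the average of 95 pairs. That error falls in either direction and is far too small to mimic or hide a 20% deficit. Nearly every pair should show Ella lower.

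The platforms should rank sera similarly, but Ella would need a conversion factor of about 1.25, or its own cut-offs, to replace ELISA.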